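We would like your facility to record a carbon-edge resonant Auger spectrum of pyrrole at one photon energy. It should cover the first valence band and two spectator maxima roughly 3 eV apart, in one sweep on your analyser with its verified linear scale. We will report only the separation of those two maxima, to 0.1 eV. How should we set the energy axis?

A stretched axis would be the natural worry for a separation, but the verified scale rules that out.

We would normally take our zero from the first band's origin, which means trusting a familiar feature under unfamiliar excitation. When intensity migrates between neighbouring levels, they are easily confused. Resonance can do this to vibrational peaks, inflating all the kinetic energies, so absolute work needs the band with the most stable envelope.

That mistake could well happen in your spectrum. However, it adds the same constant to both maxima, and you are reporting only their difference, in which the constant cancels exactly.

We will therefore set a nominal axis in the ordinary way, placing the apparent origin at the photon energy minus 8.21 eV. Locate your two maxima, subtract one position from the other, and quote the uncertainty from locating them.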